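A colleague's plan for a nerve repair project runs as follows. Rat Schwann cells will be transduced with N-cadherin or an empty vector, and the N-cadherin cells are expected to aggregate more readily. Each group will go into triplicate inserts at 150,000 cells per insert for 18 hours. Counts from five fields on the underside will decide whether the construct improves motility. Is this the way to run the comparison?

When two populations differ in stickiness, seeding density and incubation time can together determine which looks more motile. The known example is C4-2 prostate cancer cells overexpressing L1CAM, which lag behind controls in a crowded, long assay and outnumber them underneath in a sparse, short one. That may not extend to Schwann cells, but your single condition could not reveal it.

Please use two parallel arms in 24-well inserts with 8 µm pores. Give one 2 × 10⁵ cells and 16 hours. Give the other 2 × 10⁴ cells and an earlier endpoint, chosen in a pilot so that both groups can be counted. Include empty-vector wells in each, and work out N-cadherin over vector separately.

If the ratios conflict, repeat both densities with matched timing and check for aggregates before swabbing. A continued difference shows a role for density; otherwise, test two times at one density. Track single cells before claiming that they move faster, since early counts can also reflect attachment.

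With the second arm added, go ahead. Report the shared direction if there is one, or both results as dependent on conditions.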